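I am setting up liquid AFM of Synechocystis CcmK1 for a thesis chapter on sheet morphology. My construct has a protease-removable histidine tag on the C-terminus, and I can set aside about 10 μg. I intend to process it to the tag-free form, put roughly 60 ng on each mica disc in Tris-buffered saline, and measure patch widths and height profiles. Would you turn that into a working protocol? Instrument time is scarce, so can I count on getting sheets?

An AFM height map records only protein that has settled on the mica and stayed there, so your data depend on how it attaches. Mica is negatively charged, and your cationic tag helps anchor CcmK1 to it. Cleaved protein won't assemble as you propose. It needs magnesium and roughly an eightfold higher load, and then forms flat sheets in place of dished mosaics.

1. Leave most of the stock uncut. Digest only enough for step 5.
2. Replace Tris with 10 mM phosphate or MES containing 300 mM NaCl and no magnesium. Extended mosaics need a phosphate or sulfonate. Use pH 6.5, as histidine-tagged protein deposits better below 7.
3. Place 50–100 ng in 2 μL on fresh mica and allow 15–30 minutes without drying. Omit glutaraldehyde, which lowers coverage.
4. Measure each profile within one scan, since patches change between passes. Look for dishes around 30 nm wide with 1–2 nm rims, and don't expect resolved hexamers. Height alone won't show whether a layer is tethered.
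5. Before interpreting shape, image both forms in the same buffer at 60 and 500 ng, with and without 5 mm-free ambiguity about the salt: use 5 mM magnesium chloride or none. If both assemble under matched conditions and only the tagged one curves, the tag affects shape and you should present both. If magnesium or load flattens tagged protein, call the shape condition-dependent, even if the forms then agree. If both assemble with unvarying shape, use either.

Can you count on it? This preparation is known to give sheets with tagged Synechocystis CcmK1, so expect it to work, although no recipe guarantees every disc. It does not assure you of the native shape. Direct adhesion may flatten a curved sheet, or the tag may help bend a flat one, and step 5 cannot distinguish these. For a native claim, first examine untagged assemblies off mica, for instance by cryo-EM.

Spend your first session on uncut protein in MES.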